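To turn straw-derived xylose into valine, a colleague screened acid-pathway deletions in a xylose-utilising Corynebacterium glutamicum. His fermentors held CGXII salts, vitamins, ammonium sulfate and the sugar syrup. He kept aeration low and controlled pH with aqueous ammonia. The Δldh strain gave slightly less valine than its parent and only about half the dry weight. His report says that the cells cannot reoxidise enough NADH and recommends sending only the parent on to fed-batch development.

The rejection is premature because this medium contains no urea. In oxygen-limited cultures, urea can bring a Δldh strain from roughly half its parent's growth to about the same level. His mutant already makes nearly as much valine with far fewer cells, so it could be the better producer.

The mechanism is unsettled. A strain that makes less acid receives less ammonia from the controller. Urea also releases CO2, which could support NAD+ regeneration through succinate formation. Ample ammonium therefore does not make the test unnecessary.

I recommend the following work.

1. Divide titre by dry biomass at one common time, and shortlist on that ratio. Check absolute titre too, since a strain with almost no cells or product may not merit rescue.
2. Most importantly, run replicated parent and mutant cultures with and without 5 g/L filter-sterilised urea, keeping the ammonium sulfate. If only one mutant run is possible, include urea. Have acid ready for an early pH rise.
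3. Match agitation, aeration and volume, since a zero oxygen reading does not establish equal supply.
4. Record ammonia delivered, residual ammonium, sugar, organic acids and amino acids. Estimate dosed nitrogen in g/L as 14 × (lactate + acetate + 2 × succinate), with acids in mol/L.
5. Look for growth and sugar uptake approaching the parent's, with a product advantage remaining. Recheck succinate and acetate, which may rise.
6. Compare both strains in fed-batch in the same improved medium, and choose on titre, yield and volumetric productivity. Expect a smaller lead than the per-biomass ranking suggests.

Evidence for this rescue is narrow and does not establish it for valine or xylose, so his own controls must decide. He should also try several oxygen supplies. If urea helps, separate additions of equivalent ammonium and bicarbonate can probe why.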